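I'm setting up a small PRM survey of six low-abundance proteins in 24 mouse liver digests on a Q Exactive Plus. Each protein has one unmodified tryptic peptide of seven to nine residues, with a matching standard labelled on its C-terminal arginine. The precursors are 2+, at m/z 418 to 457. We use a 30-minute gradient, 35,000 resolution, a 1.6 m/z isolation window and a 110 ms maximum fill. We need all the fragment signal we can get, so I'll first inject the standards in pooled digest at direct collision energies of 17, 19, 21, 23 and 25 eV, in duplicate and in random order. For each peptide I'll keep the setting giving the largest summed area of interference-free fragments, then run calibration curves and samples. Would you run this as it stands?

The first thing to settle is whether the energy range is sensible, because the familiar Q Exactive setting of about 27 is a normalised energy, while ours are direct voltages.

Scaling 27 by m/z over 500 and by a charge factor of 0.9 gives about 21 eV, so we have covered the conventional setting. That is different from covering the best one. Our rule of keeping the largest area always produces a winner, even if all five settings lie on the same slope. Should 17 win, we would have no idea how much signal lay below it, yet we would go straight on to calibrate and run 24 samples there.

Logic exposes that gap, but it cannot say whether we will fall into it, or at which end. Measurements on the Q Exactive Plus, though few so far, indicate that doubly charged, arginine-terminated peptides of seven to nine residues in this mass range usually do best at 10 to 12 eV, at or just above the lowest setting allowed. Individual sequences can differ, so we still need each peptide's own curve.

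I would not run it as it stands. I would test 10 to 22 eV in steps of 2, keeping the pooled digest and randomised duplicates, which takes fourteen injections instead of ten. We then choose by summed interference-free area as planned. Where 10 wins, we use it and record it as the instrument's limit, since the true maximum could be lower.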